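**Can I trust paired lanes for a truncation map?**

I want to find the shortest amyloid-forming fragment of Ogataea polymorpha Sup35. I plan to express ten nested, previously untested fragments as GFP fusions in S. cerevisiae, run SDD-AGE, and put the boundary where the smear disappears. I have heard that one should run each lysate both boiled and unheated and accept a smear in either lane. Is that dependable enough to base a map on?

**Best answer**

It is a reasonable way to score the series, provided you back it with microscopy.

With unheated lanes alone, your boundary could mark where polymers stop entering the gel, even though shorter fragments still form amyloid. In S. cerevisiae, polymers of the O. methanolica Sup35 NM region fused to YFP enter unheated, but those of the shorter N domain enter only after boiling. Both partly survive boiling, so demanding collapse to monomer would reject both. Your fragments come from another species and may or may not follow suit. Boiling everything is no solution, since it erases polymers such as those of S. cerevisiae Sup35.

The rule's weak point is that a smear does not prove amyloid structure. The boiled O. methanolica smears probably represent very heat-stable amyloid, although nonamyloid material generated by lysis or heating could also account for them. I would proceed as follows.

1. Clear each lysate at 1,600 g for 10 minutes.
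2. Bring it to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol.
3. Divide it, leaving one half at room temperature for 7 minutes and boiling the other for 7 minutes. This matters most, and no fragment should skip it, because length can change the pattern.
4. Run the halves side by side on 1.8% agarose with 0.1% SDS. Include S. cerevisiae Sup35 amyloid and check that it collapses on boiling.
5. Count a smear in either lane as evidence of amyloid, even if heat fails to remove it.
6. Look in cells for assemblies that both stain with 30 μM thioflavin T (20 minutes) and survive 10% 1,6-hexanediol (10 minutes, with a permeabilizing agent). Resistance alone will not do, as condensates can acquire it without detectable filaments.

Place your boundary at the shortest fragment that gives a smear in at least one lane and passes both cell tests.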